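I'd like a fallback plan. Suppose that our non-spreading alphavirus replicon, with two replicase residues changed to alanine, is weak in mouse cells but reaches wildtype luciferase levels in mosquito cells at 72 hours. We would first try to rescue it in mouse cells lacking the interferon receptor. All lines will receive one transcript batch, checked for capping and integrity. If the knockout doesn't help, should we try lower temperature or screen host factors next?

A bad RNA preparation would be most people's first suspect, but you will be using one checked batch throughout.

I'd look instead at the assumption that what comes out of a long expansion is what went in. Small differences in reproduction compound, until a scarce competitor accounts for nearly everything. An invasion-enriched cancer line, for instance, can produce tumours made almost wholly of its residual parental-like cells, flattering the cells that were supposedly tested.

Your mosquito cultures may similarly flatter the mutant. An error-prone polymerase can regenerate the original residues, and that RNA makes luciferase too. Both your follow-ups would then be chasing a tolerance that doesn't exist.

Residues needed in both hosts can look mammal-specific because wildtype sequence sweeps through the mosquito samples in 48 to 72 hours, with no cell-to-cell spread, while mouse cells retain the mutant. Sequence the mosquito RNA next, or better, before trying the knockout. Take samples at 24, 48 and 72 hours, digest template DNA, and run RT-PCR across the mutations with a control lacking reverse transcriptase. Compare raw traces with the input. If wildtype increases, repeat from a freshly isolated, verified clone, since trace contamination looks the same. Pursue temperature or host factors only if the alanines persist, no compensatory changes appear, and early kinetics match wildtype.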